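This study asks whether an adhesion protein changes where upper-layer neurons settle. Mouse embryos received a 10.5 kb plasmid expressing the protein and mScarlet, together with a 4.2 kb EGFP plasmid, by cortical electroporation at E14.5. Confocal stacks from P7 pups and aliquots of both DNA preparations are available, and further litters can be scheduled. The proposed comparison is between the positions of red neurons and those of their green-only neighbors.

The analysis will not assume that an inactive protein gives zero depth difference. Larger plasmids favor later-born, superficial neurons, while smaller ones also label earlier-born, deeper neurons, contrary to what dilution predicts. Small DNA probably penetrates farther from the ventricle and reaches cells already migrating. Red cells could therefore lie roughly 30–40 µm higher through delivery alone.

**Constructs.** The decisive comparison will use new litters with EGFP enlarged to 10.5 kb. A size-matched, purely fluorescent pair must co-express without an offset. To estimate the delivery effect in the existing images, we will also pair the original EGFP with an inert 10.5 kb mScarlet plasmid.

**DNA preparation.** Stocks will be handled cold and run uncut to compare supercoiling. Unequal pairs will be mixed at 1 and 2.5 µg/µL, small to large, and matched pairs at 1.75 µg/µL each. Both mixtures are equimolar and below about 4 µg/µL, although equal molarity does not correct mobility.

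**Detection.** Fluorophores will be swapped because deeper cells are generally dimmer. If the large control reporter is too faint, we will examine delivery using a small Cre-switchable two-color reporter at 2 µg/µL and a larger Cre plasmid at 15–25 ng/µL. Each stock will be titrated between hemispheres toward equal color counts, avoiding doses near 150 ng/µL, which can eliminate the unswitched color.

**Measurement.** We will record each soma's distance from the pia and calculate mean green-only depth minus mean red depth per brain. Animals will be the replicates. Absolute depths will not be compared across brains, because embryo age and field strength vary.

**Interpretation.** An offset reproduced by the inert plasmid will not be attributed to the protein. If matching leaves too few green-only cells, we will abandon them as internal controls. Evidence for the mechanism is indirect and no calibrated correction exists, so our own pilot will set the baseline.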